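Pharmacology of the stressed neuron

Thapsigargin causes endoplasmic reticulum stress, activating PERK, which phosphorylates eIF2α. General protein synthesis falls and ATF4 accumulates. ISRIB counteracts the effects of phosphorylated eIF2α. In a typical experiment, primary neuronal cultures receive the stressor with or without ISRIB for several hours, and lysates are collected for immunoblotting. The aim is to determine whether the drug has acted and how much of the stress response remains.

A verdict drawn from the ATF4 band alone may label an active drug a failure. In rat cortical neurons exposed to 100 nM thapsigargin, 500 nM ISRIB can restore part of general translation with little loss of ATF4. Identical treatment suppresses ATF4 in HEK293 cells and in non-neuronal cells sharing the dish. PERK inhibition does suppress neuronal ATF4, so the two drugs cannot stand in for each other.

A sound assessment proceeds as follows.

1. Prepare four groups: vehicle, stressor, stressor with ISRIB, and stressor with the PERK inhibitor GSK2606414 at 2 µM. The last establishes that ATF4 can be lowered.
2. Measure synthesis neuron by neuron, since this reveals what the blot misses. Following five hours of treatment, supply 50 µM homopropargylglycine for 30 minutes in methionine-free medium and visualize it by click chemistry. Include a cycloheximide control.
3. Validate the ISRIB stock by ATF4 suppression in HEK293 cells treated at the same time.
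4. Stain for ATF4 and MAP2 at roughly 6 and 24 hours. Score background-subtracted nuclear ATF4 in MAP2-positive and MAP2-negative populations, because glia can add an ISRIB-sensitive signal to lysates.
5. Determine whether CHOP and the ATF4 target heme oxygenase 1 remain elevated.
6. Convert every readout to a fraction reversed, (stressor − stressor with drug)/(stressor − vehicle).

An intermediate fraction for translation and a fraction near zero for ATF4 indicate selective activity. The mechanism is unresolved. Neuronal eIF2α phosphorylation may exceed what ISRIB can overcome, or eIF2B may be regulated differently.

The evidence is narrow, and laboratories have not all found the same thing. Verify both outputs locally, especially with milder stress, other neuron types, or intact brain, and titrate the stressor where possible.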